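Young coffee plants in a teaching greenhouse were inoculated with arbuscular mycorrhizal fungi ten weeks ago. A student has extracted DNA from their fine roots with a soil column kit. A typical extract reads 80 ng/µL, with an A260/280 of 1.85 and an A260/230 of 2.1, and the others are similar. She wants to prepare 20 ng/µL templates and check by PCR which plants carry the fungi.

Absorbances add, so A260 = DNA absorbance + contaminant absorbance. The instrument credits everything to DNA, reporting 50 × A260 ng/µL for a 1 cm path. When root phenolics carry over, they inflate this figure and depress both ratios without necessarily blocking polymerase, so a trial PCR must decide usability.

Here, ratios of 1.85 and 2.1 show no such carryover. The contaminant term is small, and the usual calculation holds: 80 ÷ 20 = 4. Mix 10 µL of extract with 30 µL of water, and run the PCR with the usual positive and no-template controls.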